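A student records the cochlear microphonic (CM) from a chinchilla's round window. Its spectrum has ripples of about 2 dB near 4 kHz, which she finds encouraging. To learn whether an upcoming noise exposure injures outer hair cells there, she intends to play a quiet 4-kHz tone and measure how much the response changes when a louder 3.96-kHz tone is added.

Put the louder tone at 4 kHz and the quiet one near 1.9 kHz.

**1. Why change her design?**
It isolates currents that mostly cancel, leaving a signal roughly 18 dB below the unsuppressed CM. Even something that small can produce her ripples.

**2. What should she calculate?**
She should subtract complex amplitudes at 1.9 kHz, quiet tone alone minus both tones. These currents add nearly in phase, leaving a difference about 8 dB down. Evidence is limited, so she should verify this before exposure.

**3. Which place does that test?**
It tests the 4-kHz place, where the louder tone saturates hair cells.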